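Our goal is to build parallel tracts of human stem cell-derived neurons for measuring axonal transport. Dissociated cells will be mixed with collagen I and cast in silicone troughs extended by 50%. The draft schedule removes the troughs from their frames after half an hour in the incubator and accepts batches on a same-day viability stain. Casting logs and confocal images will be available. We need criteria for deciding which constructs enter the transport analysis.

Release from the frame will be brought forward to the first appearance of fibrils, roughly five minutes after loading at room temperature. Gelation will then finish for 30 minutes at 37 °C. Using labelled collagen, we will select the shortest hold that gives good alignment. Any construct logged as released after setting will be recast, whatever its initial stain shows.

The draft schedule risks accepting cultures in which most neurons will die within three days. Solid collagen buckles on release and probably transfers stress to the cells, even while they are still rounded. Partly liquid collagen accommodates the same strain and becomes aligned while sparing them. Timing therefore takes priority over reducing extension.

Acceptance will rest on live/dead staining and metabolic activity at day 3 or later, relative to unstretched gels from the same differentiation. This check is essential because the evidence for delayed death is qualitative and limited to embryonic hippocampal neurons.

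Alignment will be scored separately at several depths as mean cos(2θ), where θ is the neurite angle from the intended tract direction, perpendicular to the stretch.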